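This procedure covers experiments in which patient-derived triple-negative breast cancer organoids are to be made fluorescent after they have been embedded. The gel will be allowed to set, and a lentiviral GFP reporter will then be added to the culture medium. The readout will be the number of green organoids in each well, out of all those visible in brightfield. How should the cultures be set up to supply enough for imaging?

Embed the organoids in a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. About nine in ten become GFP-positive in this gel, whereas set Matrigel alone hinders vector delivery so much that almost none do.

1. Combine 0.5 wt% alginate with 0.1 wt% calcium carbonate. Drip in pure acetic acid at 1:500 to release the calcium, and stir overnight at 1,000 rpm.
2. Blend for 60 seconds, strain at 100 µm to remove large pieces, and pellet at 20,000g for 20 minutes.
3. Neutralize the acid overnight in medium containing 2 mM NaOH. Follow with a night in medium buffered with HEPES and bicarbonate, then pellet again.
4. Mix equal volumes of packed slurry and Matrigel at 4 °C, where Matrigel stays liquid. Do not increase the alginate, since more of it alters shape in mouse intestinal organoids.
5. Seed enough wells for a positive fraction of 0.8–0.9, and set them at 37 °C for 5–10 minutes.
6. Add the vector to the medium overnight, titrating to find your working dose.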